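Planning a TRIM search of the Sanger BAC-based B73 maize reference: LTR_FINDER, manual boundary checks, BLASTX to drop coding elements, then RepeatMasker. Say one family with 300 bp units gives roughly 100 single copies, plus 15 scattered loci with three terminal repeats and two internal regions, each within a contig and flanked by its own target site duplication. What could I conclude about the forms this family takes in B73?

Three terminal repeats alternating with two internal regions is the structure of a tandem element whose units share the middle repeat. Misassembly can mimic that, but with 300 bp units the whole structure is under 600 bp, short enough for one good Sanger read to span, and BAC-based assembly limits confusion between distant copies. You also have 15 separate loci, none crossing a gap, each with its own target site duplication marking a distinct insertion.

You can conclude that this family occurs in B73 both as single elements and as two-unit tandems, with singles predominating and tandems making up roughly 13% of the loci you detected.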